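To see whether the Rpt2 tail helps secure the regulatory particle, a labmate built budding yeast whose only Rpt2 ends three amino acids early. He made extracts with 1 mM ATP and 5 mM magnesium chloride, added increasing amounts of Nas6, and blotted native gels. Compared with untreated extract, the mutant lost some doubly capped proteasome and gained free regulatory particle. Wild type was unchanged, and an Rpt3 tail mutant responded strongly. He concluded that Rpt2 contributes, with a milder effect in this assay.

His reading is sound. An Rpt2 experiment can understate the tail's role when only the terminal residue has been removed. Such a protein retains part of its HbYX docking motif, and its proteasomes show no detectable dissociation with Nas6. The remedy in that case is to delete the motif completely.

His protein ends three residues early, so the motif is already gone. There is no leftover portion to blame for the modest response, and no reason to rebuild the strain. A smaller effect than with Rpt3 is what a full Rpt2 motif deletion should give.

The rest of the work supports the conclusion. He used ATP, compared each strain with its own untreated sample, and saw free regulatory particle appear as the doubly capped form declined. Both control strains behaved properly.

He can write it up as planned, stating that removal of the motif weakens the interface with the core. The comparison with Rpt3 should stay qualitative, because these blots do not measure binding affinity.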